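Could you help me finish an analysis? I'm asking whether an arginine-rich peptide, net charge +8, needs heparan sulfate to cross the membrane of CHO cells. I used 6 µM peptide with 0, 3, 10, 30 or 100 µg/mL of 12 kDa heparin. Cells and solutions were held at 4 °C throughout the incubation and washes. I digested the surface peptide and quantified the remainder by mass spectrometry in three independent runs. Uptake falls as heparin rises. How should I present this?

Your incubation was at 4 °C, which blocks endocytosis while allowing direct translocation, so you can treat this as a normal competition curve.

At 37 °C I would be more careful with your lowest doses. When peptide outnumbers the sites on long heparin chains, large complexes can form and lift uptake severalfold, apparently because cells endocytose them. Excess heparin inhibits, and short fragments that don't aggregate the peptide give no lift. Some labs see inhibition even at low doses, so warm experiments need their own dose series. In your cold cells that route is shut, and you need no aggregation controls to interpret the decline.

1. Divide each value by the heparin-free 4 °C value from the same run.
2. Plot those fractions against dose, showing all three runs, and give the half-inhibitory dose if your points bracket it.
3. Report that heparin inhibits entry at 4 °C, consistent with translocation needing membrane-anchored heparan sulfate.

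To claim that the cell's own chains are required, follow up as usual with heparinases or a deficient CHO line.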